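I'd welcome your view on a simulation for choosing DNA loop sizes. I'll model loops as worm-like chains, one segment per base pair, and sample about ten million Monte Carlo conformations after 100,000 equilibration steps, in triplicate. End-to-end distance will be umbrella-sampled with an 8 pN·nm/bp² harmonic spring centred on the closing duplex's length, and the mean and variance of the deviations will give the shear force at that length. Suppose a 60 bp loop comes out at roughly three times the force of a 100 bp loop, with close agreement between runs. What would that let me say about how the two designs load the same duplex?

My first question is whether the spring contributes to the force, since the two loops will push against it differently. Its slope is zero at the target length, however, and for a nearly Gaussian distribution, kT times the mean deviation divided by the variance recovers the unbiased force there. I estimate fluctuations of roughly 0.7 bp, or 0.25 nm, over which either loop's force changes little. Stiffness should therefore affect precision far more than the answer.

I also wonder whether model error cancels between sizes. The 60 bp loop bends more sharply, so kinking would relieve its force preferentially, and agreement between runs cannot test that. This size approaches the limit of simple elasticity, but with intact DNA and ends held apart by a duplex, I would expect any softening to reduce the ratio without reversing the order. As a rough check, bending force scales inversely with length squared, and (100/60)² is about 2.8.

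I would therefore say that, within the worm-like chain model, the 60 bp loop puts about three times the mean shear load on the same duplex, and I would choose it as the higher-force design. That is a force ratio, so it does not imply threefold faster duplex dissociation.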